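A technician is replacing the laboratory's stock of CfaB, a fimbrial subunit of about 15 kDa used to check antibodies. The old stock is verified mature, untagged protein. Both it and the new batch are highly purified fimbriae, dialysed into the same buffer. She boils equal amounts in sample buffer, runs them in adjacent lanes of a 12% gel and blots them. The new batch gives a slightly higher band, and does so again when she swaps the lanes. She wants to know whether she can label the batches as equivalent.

**1. Most people would first compare the two band positions directly. Is that sound here?**

Yes. Identical denatured proteins, loaded in equal amounts and in the same buffer, should migrate together. The old stock is a suitable reference as it stands, and swapping the lanes has made an uneven gel an unlikely explanation.

**2. When would that comparison mislead, and does this case qualify?**

It can mislead when one sample is whole-cell lysate and the other is pure. Lysate can slow CfaB, placing its band above that of the identical purified protein. The proper reference is then standard mixed into lysate lacking the target. Here both samples are purified and share a buffer, so neither lane contains lysate to cause a shift. A spiked lysate lane would add nothing.

**3. What should she conclude?**

She should treat the offset as evidence of a real difference and hold back the new batch. The blot does not reveal what differs, so she should check the source strain and preparation records and, if needed, measure the intact mass.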